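Oxygenase assays are meant to reveal what an enzyme makes. When it makes a ring containing two linked oxygens, however, the iron routinely added can swap that product for a rearranged one, probably by cutting the link. The assay then identifies the wrong compound.

A PCR test for splicing of the plant RNA bZIP60 likewise reports a little spliced product when none was present, probably because folded template is miscopied. Both methods manufacture part of their answer, and repeating them manufactures it again.

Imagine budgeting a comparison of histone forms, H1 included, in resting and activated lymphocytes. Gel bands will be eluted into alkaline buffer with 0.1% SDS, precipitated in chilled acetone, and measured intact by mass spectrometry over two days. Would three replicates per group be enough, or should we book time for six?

Replication cannot average away a step that changes the molecules, because every replicate acquires the same false forms. Acetone is this experiment's added iron: in alkali it probably condenses into protein-reactive products. The resulting +98 Da satellites, like the phantom spliced peak, would inflate the tally of forms. Acetone happens also to put H1 at risk of vanishing from the spectra, so background subtraction would not suffice.

Change the precipitation before choosing a number, and do not count on cold or speed. Add one-third volume of 100% (w/v) trichloroacetic acid, giving about 25%, and ice for 30 minutes. This keeps H1 and yields a redissolvable pellet, with cold acetone used only to wash it. Then set the replicate count from the scatter in a pilot prepared that way.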